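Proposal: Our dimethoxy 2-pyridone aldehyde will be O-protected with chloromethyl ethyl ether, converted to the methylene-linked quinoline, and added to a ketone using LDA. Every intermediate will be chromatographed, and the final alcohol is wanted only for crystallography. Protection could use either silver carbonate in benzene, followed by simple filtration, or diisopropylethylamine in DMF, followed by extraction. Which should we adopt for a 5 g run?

Review: Residual silver would be the customary objection, but it matters little after several columns and with no bioassay planned. I am more concerned that the first option borrows its reputation for choosing between two sites from reagents of another kind. Such generalisations summarise how one pathway behaves, and offer no guarantee when bonding occurs by another.

Silver earned its reputation with ordinary alkyl halides. Chloromethyl ethers ionise much more readily, which is probably why silver carbonate can instead protect this pyridone entirely on nitrogen. The first option would even look superior, giving a single product with the correct mass and a believable proton spectrum. The cost would emerge at the last step, where the N-protected compound gives the expected wine-purple anion colour but no alcohol.

Adopt the second option, and accept a mixture of about 4:1 in favour of oxygen. Do not substitute dichloromethane to ease the workup, since the ratio then runs roughly the other way. The supporting evidence covers little structural variety, so pilot the reaction at 0.3 M in dry DMF with 2 equivalents of base and 3 of the chloromethyl ether, contained as a volatile carcinogen. Allow 3 hours at room temperature, extract, and elute from silica starting with 9:1 hexanes/ethyl acetate. Budget for a yield of about two thirds, and make an acetal carbon signal near 91 ppm the condition for scaling up.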